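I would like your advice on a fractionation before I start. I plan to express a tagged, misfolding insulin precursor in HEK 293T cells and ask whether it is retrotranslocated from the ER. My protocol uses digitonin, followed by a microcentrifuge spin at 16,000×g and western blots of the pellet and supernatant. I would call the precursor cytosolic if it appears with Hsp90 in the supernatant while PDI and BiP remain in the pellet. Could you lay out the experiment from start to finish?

Add a 100,000×g spin before calling anything cytosolic. Your supernatant can contain small membranes with cargo inside, even when PDI and BiP look perfect, so its band is only an upper bound on the free precursor extracted. This happens with an endocytosed toxin in your cell line, but the amount for your precursor has to be measured.

1. Suspend 2×10^6 cells in 100 µl of buffer containing 0.01% digitonin, and hold them on ice for 10 minutes.
2. Centrifuge for 10 minutes at 16,000×g and 4°C. Keep the pellet and a measured portion of the supernatant.
3. Centrifuge the rest for 30 minutes at 100,000×g and 4°C. This is the essential step, as it removes detectable carryover while free protein stays dissolved. Keep the liquid and the pellet, even if you cannot see one.
4. Load equal cell equivalents of all four samples. Probe for the precursor, Hsp90, PDI, BiP and ERGIC-53. PDI and BiP still check for ER rupture, while ERGIC-53 can reveal membranes that they miss.
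5. Confirm that Hsp90 is the only one of these markers left in the final supernatant.
6. If your conclusion depends on whether the precursor is enclosed, test that directly. Clean markers alone do not prove it free, and pelleted precursor could be surface-bound or in large complexes. A workable test is 0.3 mg/ml trypsin for one hour at 4°C, stopped with 4 mM TLCK. Include a detergent-treated sample and purified precursor as controls. Enclosed protein survives unless detergent is present.

If you cannot get ultracentrifuge time, try that digestion on the first supernatant. Repeat the two-spin check whenever you change the substrate or cell line, or add a treatment that alters trafficking.

If the precursor remains soluble as ERGIC-53 clears, you can return to one spin for this condition. If an appreciable share sediments, keep both spins and quantify only the final supernatant.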